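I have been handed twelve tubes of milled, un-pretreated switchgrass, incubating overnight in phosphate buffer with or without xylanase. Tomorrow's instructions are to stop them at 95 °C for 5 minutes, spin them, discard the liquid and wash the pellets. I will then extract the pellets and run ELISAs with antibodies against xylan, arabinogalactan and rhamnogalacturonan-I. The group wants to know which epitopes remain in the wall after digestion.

Does the heating step need changing? It would if I were profiling the liquid, because brief heating of un-pretreated digests can remove much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably by precipitating protein-linked glycans. For that job I would chill, clarify and freeze the liquid instead.

But my liquid goes to waste. I am measuring the residue, and heating barely changes the profiles of untreated solids. I will stop all twelve tubes at 95 °C as instructed, wash and extract the pellets, and compare them with and without enzyme.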